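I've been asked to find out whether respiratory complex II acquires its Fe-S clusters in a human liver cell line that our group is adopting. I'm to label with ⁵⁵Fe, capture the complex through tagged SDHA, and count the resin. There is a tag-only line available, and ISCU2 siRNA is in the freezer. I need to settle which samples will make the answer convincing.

My counts will come from every labeled iron atom on the resin, whether or not it sits in a cluster. Knocking down ISCU2 cuts cluster production, but it also makes cells accumulate iron. With human mitoribosomes, that knockdown may actually increase the pull-down signal. Findings vary among labs, and this isn't established for complex II, so I'll test my own material.

I'll take bait and tag-only cells through mock treatment and verified knockdown, count lysates and resins per unit of input protein, and blot for SDHA and its partners.

Should the signal drop with background and recovery unchanged, I'll keep the standard interpretation. Should nothing shift, I'll look for independent evidence before deciding either way.

If the signal holds or climbs while lysate iron or background increases, I'll set that comparison aside and deplete SDHB, which ligates the clusters. That also disrupts the complex, so I can only claim association. Provided lysate ⁵⁵Fe stays comparable, I'll take a fall toward background as showing that the iron belongs to complex II.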